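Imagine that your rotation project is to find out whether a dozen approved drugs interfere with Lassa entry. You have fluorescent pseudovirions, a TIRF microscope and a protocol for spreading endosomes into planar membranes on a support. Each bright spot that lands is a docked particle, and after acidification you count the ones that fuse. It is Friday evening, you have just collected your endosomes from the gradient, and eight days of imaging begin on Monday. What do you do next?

Put the tube in the refrigerator, at four degrees. Many of you would have walked to the minus eighty, and that habit can ruin this preparation. Thawed endosomes can give membranes that have lost their smooth appearance and their capacity for fusion, although we do not know exactly why. Your spots would still land, and then they would sit there, as though every drug worked.

Refrigeration buys you about two weeks, at a cost of roughly a quarter of your fusion. So before going home, make one membrane, see that it is smooth, and count fused over docked. Do that again with solvent alone on a new membrane each imaging day. A drug's inhibition is one minus the ratio of its efficiency to that day's solvent efficiency. Use Friday's value instead, and a useless drug tested late could seem about 25 percent effective.

Leave room to count a third more particles near the end. These figures have a slim evidence base, so your own controls must tell you how your tube is aging.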